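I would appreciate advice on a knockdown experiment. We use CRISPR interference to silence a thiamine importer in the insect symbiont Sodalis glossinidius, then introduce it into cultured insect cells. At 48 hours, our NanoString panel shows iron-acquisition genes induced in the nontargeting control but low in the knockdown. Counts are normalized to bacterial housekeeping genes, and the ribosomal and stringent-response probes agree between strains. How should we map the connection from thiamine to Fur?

Your values arise by dividing one transcript count by others from the same cells. A starved bacterium that has become quiescent can preserve those ratios while missing every new induction, so your reassuring probes do not establish responsiveness.

Before mapping anything, add a fluorescent reporter whose inducer is unrelated to iron, thiamine or your knockdown system. Verify both strains in broth. Inside host cells, induce separate wells shortly after entry and at 48 hours, each beside vehicle wells, using the shortest exposure that clearly lights up the control strain.

Immunostain all bacteria and calculate, per biological replicate, the proportion exceeding the vehicle threshold. Compare with the nontargeting strain at each time, and determine viable counts alongside.

An early signal proves that inducer gets in. Its later disappearance in surviving knockdown bacteria indicates general quiescence, whereas a sustained response supports examining Fur or the intracellular environment. Neither reading holds unless the control responds.

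The evidence behind this concern is limited to one species in macrophages. Until you have checked yours, describe only lower iron-gene expression.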